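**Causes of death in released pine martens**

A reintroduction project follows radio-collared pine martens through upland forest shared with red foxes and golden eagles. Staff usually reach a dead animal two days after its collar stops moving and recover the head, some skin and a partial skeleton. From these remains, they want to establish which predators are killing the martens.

Open the mouth before moving or skinning the head. Feeding can erase the killing wounds, but a marten that bit an attacking eagle may still hold feathers. Photograph these in place and have them identified, since martens also eat birds. Then skin the upper neck and shoulders, even if the skull is intact. Talon punctures with hemorrhage indicate eagle predation. Eagle feathers in the mouth make it probable, provided nothing suggests another killer. Severed ribs show only feeding, possibly by eagles. These signs are tentative in martens, so check them against tracks.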